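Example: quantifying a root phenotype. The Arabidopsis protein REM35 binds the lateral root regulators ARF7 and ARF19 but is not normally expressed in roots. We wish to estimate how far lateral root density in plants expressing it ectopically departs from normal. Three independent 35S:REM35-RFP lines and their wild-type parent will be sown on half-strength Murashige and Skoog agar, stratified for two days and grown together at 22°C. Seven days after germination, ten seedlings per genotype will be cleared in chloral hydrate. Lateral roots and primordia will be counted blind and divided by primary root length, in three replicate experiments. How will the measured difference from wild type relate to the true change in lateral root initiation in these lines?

The first question is whether the count captures initiation or only emergence. ARF7 and ARF19 influence both, so a protein that binds them could leave primordia arrested inside the root, and a count of visible branches would then mistake failed emergence for failed initiation. Here the roots are cleared and primordia are included, so arrested or delayed organs still count. A few of the earliest primordia may be missed, but this would seriously distort the comparison only if a large share in one genotype stalled at the first divisions. Careful microscopy of cleared roots can resolve even these stages, so the likely error is small.

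The second question concerns the denominator. Primary root length includes a region near the tip that has no primordia, and this takes up more of a shorter root. As a rough illustration, with a 5 mm unbranched tip, shortening a root from 40 to 32 mm lowers the branching portion from 88% to 84% of its length. Density would fall by about 4% with no change in spacing, which is too little to create or hide a substantial phenotype. Severe stunting or much shorter cells could separate density from initiation per cell more seriously, but nothing given predicts this, and the recorded root lengths would flag it.

Finally, a transgene insertion could itself disturb root development. It is unlikely to do so in the same way in three independent lines, although differing expression may produce different effect sizes.

The measured difference should therefore be a fair estimate, in direction and approximate size, of the true change in initiation per unit length of primary root. It should be reported for each line as lateral roots plus primordia per centimetre relative to wild type, alongside root length. It describes the effect of ectopic REM35-RFP, without establishing a normal role for REM35 in roots or proving that the effect runs through the ARFs.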